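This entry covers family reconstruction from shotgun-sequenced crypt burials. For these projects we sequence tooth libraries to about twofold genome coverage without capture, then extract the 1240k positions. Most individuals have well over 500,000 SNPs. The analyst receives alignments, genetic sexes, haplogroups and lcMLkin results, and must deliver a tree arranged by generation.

Verify every first-degree pair along the chromosomes before assigning generations. Shotgun data also contain genotype errors, and neither depth nor neat clustering guarantees that lcMLkin's k0, the estimated unshared fraction, has kept parents and children out of the sibling group.

1. Run GLIMPSE on each genome separately, then ancIBD, and plot count against total length for segments above 12 cM. Children inherit a full autosomal set from each parent, so expect nearly complete sharing in few segments. Siblings have more segments, covering about 75%.

2. Plot pseudo-haploid mismatch by position, because this check avoids imputation. Relative to the unrelated rate b, parent and child stay at 0.75b. Siblings switch among 0.5b, 0.75b and b.

3. Expand windows from 1 Mb until sqrt(p(1−p)/n) is well below 0.25b, where p is the mismatch rate and n the SNP count. Otherwise noise can resemble switching.

4. Review runs of homozygosity, because close inbreeding changes the patterns.

5. Let concordant checks override k0, since they show the inheritance pattern directly. Log discordant or sparse cases as first degree of unknown type.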